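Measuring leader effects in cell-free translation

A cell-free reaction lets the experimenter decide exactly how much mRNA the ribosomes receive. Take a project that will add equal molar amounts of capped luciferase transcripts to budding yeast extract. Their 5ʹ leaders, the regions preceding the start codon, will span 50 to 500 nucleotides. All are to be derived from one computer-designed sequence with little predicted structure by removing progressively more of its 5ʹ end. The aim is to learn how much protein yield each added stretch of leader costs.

A lack of structure does not make a sequence neutral. In living budding yeast, with one reporter and laboratory strain background, a series made this way loses about eightfold in translation between 50 and 500 nucleotides. The loss is only about twofold when known repressive cytosine-rich motifs are excluded and the sequence beside the cap stays constant. Neither figure is established for extract, but if extract responds similarly, the proposed series would greatly overstate the cost of length. Build it as follows.

First, minimize predicted base pairing while excluding those motifs and upstream start codons. Inspect the junctions too, since joining acceptable pieces can create either feature.

Second, give every transcript the same first 50 nucleotides. Lengthen the leader at its 3ʹ end in 50-nucleotide increments up to 500, preserving the bases immediately around the start codon. Predict folding again for each complete mRNA.

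Third, list motif counts and base composition at each length. Include adenine-rich tracts, which can mildly enhance translation in yeast cells and might conceal a loss.

Fourth, design another motif-free 500-nucleotide leader from scratch, sharing only the first 50 nucleotides and start codon context. Translate both long transcripts in the same extract batch and compare luciferase per mRNA. This is the decisive step, because it changes sequence while length stays put.

Unequal yields mean that sequence contributes, so redesign the series and compare again. When the poorer leader has more cytosine, begin by forbidding adjacent cytosines, an unproven measure that removes the suspect motifs but could raise adenine content. To implicate a particular motif, mutate that motif alone.

Equal yields make length a more credible explanation. Identify any bias common to both leaders, such as abundant adenine, and vary it at 500 nucleotides. If yield holds steady, adopt the curve as the working length response for this transcript in this extract.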